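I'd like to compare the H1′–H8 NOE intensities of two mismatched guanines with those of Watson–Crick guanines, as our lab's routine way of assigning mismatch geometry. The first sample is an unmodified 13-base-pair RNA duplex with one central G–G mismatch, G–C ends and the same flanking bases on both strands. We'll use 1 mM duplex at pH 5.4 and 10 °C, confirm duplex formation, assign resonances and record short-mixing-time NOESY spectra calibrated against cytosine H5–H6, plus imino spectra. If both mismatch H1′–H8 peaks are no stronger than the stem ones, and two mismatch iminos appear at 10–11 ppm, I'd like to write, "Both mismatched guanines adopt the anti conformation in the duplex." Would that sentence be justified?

A syn guanine has an H1′–H8 distance near 2.5 Å, against about 3.7 Å for anti, so I expect roughly a tenfold NOE difference. Short mixing times limit spin diffusion, and confirming the duplex deals with hairpins. The pH slows imino exchange while staying well above the pKa of guanine N7, so protonation is an unlikely complication.

The matching flanks simplify the design, but they also give both guanines similar surroundings. If the pair is syn–anti, either guanine could be the syn partner at similar energy, and the two could trade roles. Would I still see that? With fast exchange, each would be syn about half the time, giving around five times the stem NOE. With very slow exchange, I would see strong peaks from the syn states.

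Between those limits, though, the H8 and H1′ lines broaden and their cross-peaks fade. Cooling to 10 °C stabilizes the duplex, but could also put flipping in that range. I don't know the rate, and a severalfold loss of peak height could make a half-syn guanine look anti. Cytosine H5–H6 calibration would not correct this, because the stem cytosines need not share the broadening.

Do the iminos rescue the assignment? Shifts of 10–11 ppm fit carbonyl-bonded or unpaired guanine iminos, both of which a syn–anti pair can supply. They could also stay visible while H8 broadens, since broadening depends on each proton's shift difference between states. A flipping syn–anti pair could therefore meet both criteria.

I would not write the sentence on that evidence alone. I would first compare mismatch H8 and H1′ linewidths and integrated intensities with the stem's, then repeat the short-mixing NOESY at a warmer temperature where the duplex remains intact. I would assign both as anti only if their resonances are sharp and fully accounted for, and their NOE volumes remain stem-like at both temperatures.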